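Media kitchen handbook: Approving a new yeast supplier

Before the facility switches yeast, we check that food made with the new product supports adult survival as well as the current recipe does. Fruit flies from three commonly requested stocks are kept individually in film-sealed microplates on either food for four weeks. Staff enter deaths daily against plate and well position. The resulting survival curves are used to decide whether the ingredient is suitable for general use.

The step that matters most is replacing plates every 2–3 days. A well holds enough food for a week, but condensation collects during that time and appears to cause accidental deaths. Stocks differ in susceptibility, so weekly replacement can make good yeast look unsuitable for some of them.

1. Pour about 170 µL per well into 96-well plates. Do not substitute 48- or 24-well plates to guard against drying, since they bring no survival benefit and may harm older adults.
2. Wait until both foods have cooled and lost their surface moisture before applying film. Sealing warm food traps extra water.
3. Slit a cross over every well and load by aspirator. This avoids repeated anesthesia.
4. Transfer all groups each Monday, Wednesday and Friday, preserving positions so that individuals remain traceable. Allow for about eleven transfers. When staff are short, run fewer plates and keep the schedule.
5. Circulate the incubator air and light the plates evenly, because warm and cool patches may promote droplets.
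6. At every transfer, write down which wells contain drops and whether dead flies are wet or stuck. This helps separate accidents from dietary effects.
7. For each day of plate age, calculate deaths that day divided by flies alive at its start. A recurring rise that resets with new plates suggests a housing fault, which should be resolved before the yeast is judged.
8. Approve a longer interval only after a pilot covering every stock, sex and food. Run replicate plates on weekly and 2–3 day changes beside ordinary vials for all four weeks, since young flies may hide the problem. Give all groups the interval that the least tolerant stock requires, and treat differences that fade with frequent changes as suspect.

Support for this procedure comes from males of only a few strains. Condensation has not been isolated as the cause, and frequent replacement may still leave lifespan below that in vials. Better-ventilated housing may behave differently and needs its own pilot.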